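Does a dark cell lack what your reporter reports? Soon after a mouse heart attack, a fluorescent reporter for the activation protein αSMA misses most fibroblasts already containing that protein, probably because it lags. The bright cells are mostly genuine, but they don't establish completeness. Any tool can be accurate about what it reaches and still reach too little.

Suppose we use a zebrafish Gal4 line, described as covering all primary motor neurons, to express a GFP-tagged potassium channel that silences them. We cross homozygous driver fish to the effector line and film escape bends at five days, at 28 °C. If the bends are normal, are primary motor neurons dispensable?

We are trusting a description to tell us that every cell was reached, and cells left untouched can keep a function going. The driver stands where the heart reporter stood, and unsilenced neurons would be the dark fibroblasts. We might dismiss neurons that were working all along.

Flies suggest something to check besides timing. RRa-Gal4 is known as a driver for two motor neurons, yet in third instars one copy of its driver-GFP chromosome can label only aCC, on muscle 1. Two copies add RP2, on muscles 2, 9 and 10, probably by lifting weak expression. Laboratories differ on this, and in fish it is merely a suspicion, so score each neuron type at five days with one and two driver copies. For RP2 in flies, supply the driver from both parents and confirm labelled terminals in the larvae you dissect.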